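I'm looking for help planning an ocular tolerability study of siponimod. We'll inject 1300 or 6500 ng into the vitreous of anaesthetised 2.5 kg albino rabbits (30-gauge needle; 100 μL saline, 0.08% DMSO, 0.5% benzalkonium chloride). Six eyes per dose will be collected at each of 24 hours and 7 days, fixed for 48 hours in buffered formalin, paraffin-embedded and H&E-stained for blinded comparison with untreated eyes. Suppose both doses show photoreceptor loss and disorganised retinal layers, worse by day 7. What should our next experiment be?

Consider what the retina meets after your injection. The bolus contains 0.5% benzalkonium chloride, which is 500 μg of cationic detergent beside at most 6.5 μg of siponimod. Within minutes, nearby cells can encounter concentrations that disrupt membranes. Even after spreading through roughly 1.5 mL of vitreous, it is about 0.03%, above the usual preservative level in eye drops, with no tears to wash it away. Binding to vitreous components is unlikely to protect enough, since cells are injured at roughly tenfold lower concentrations.

Over the following hours, damaged cells swell and die, and over days photoreceptors are cleared and the layers collapse. That would produce injury in both dose groups, worsening by day 7, even without siponimod. Your untreated eyes receive neither detergent nor injection, so they cannot separate these causes.

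The DMSO dilutes to about 0.005% and is negligible. Formalin can cause artefactual retinal detachment, but would affect control eyes too and would not explain progressive cell loss.

The likeliest reading is benzalkonium toxicity, leaving siponimod's tolerability unknown. Your next experiment should compare the exact vehicle alone with the same vehicle lacking benzalkonium, using identical injections and histology at 24 hours and 7 days. I expect only the former to reproduce the lesions. Then retest both doses in a preservative-free formulation, perhaps with trace polysorbate 80 and verified solubility, against its own injected vehicle. If you have not started yet, remove the benzalkonium now and go straight to that comparison, sparing the rabbits a predictable injury.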